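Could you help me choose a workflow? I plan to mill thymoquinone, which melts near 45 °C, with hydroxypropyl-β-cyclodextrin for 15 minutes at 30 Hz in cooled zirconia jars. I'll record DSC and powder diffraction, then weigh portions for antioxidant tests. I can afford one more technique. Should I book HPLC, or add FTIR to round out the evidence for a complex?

Consider how many different events could produce the signs you are collecting. When several tests read a consequence that both success and damage can cause, they agree in either case, and the agreement feels stronger than it is. Fly geneticists meet this when two ways of disabling a gene both yield sickly adults, although flies inheriting no working copy are healthy. Possibly each method does its own unrelated harm.

Your common consequence is the disappearance of thymoquinone crystals. Inclusion or decomposition could each erase the melting peak, weaken diffraction and shift infrared bands. You could therefore accept a depleted powder and underrate its antioxidant activity.

Book the HPLC. Even brief, cooled milling with this cyclodextrin can cost lipoic acid, another low-melting compound, about 40% of its content while all three techniques suggest a complex. Local heat and shear at impacts are probably responsible. For thymoquinone this is only a suspicion, so extract several fresh portions alongside an unmilled mixture and measure intact compound. If recovery is low, extract longer and assay rinses of the jar and balls. Weigh portions by measured loading, and if the loss is substantial, try freeze-drying and assay that product too.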